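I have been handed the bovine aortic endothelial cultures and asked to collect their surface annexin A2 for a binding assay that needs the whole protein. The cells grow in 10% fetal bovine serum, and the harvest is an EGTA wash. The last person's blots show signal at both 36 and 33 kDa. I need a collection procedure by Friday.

The usual move is to add aprotinin, since annexin A2 promotes plasmin formation, but that could leave the 33 kDa band almost untouched. A chymotrypsin-like activity, probably from serum, can make most of it, while plasmin makes a fragment of nearly equal size. I have to block both.

I will strip with 10 mM EGTA in calcium- and magnesium-free Hank's solution (20 minutes, 4°C), then culture for up to 24 hours with 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin from the outset. I will blot the next eluate with a C-terminal antibody beside stripped-cell lysate, hoping for almost nothing below 36 kDa.

The evidence comes from just one endothelial line, so I will compare neither, either and both inhibitors on stripped and unstripped cells. A sharper or shifted fragment would suggest that one enzyme is still cutting. I will also check serum and supplement with a chromogenic chymotrypsin substrate, and blot membranes pelleted from the medium, because blocking plasmin can send more of my protein there.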